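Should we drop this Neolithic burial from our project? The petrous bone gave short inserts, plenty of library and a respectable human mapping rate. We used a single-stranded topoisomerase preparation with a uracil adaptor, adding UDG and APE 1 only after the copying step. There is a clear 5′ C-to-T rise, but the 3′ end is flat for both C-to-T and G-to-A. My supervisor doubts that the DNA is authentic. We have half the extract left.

The telling detail is UDG before PCR. Even after copying, digesting dimers this way can remove 3′ C-to-T and leave 5′ damage, yield and mapping looking healthy. G-to-A isn't expected in single-stranded libraries.

Keep the burial and remake the library without UDG or APE 1, using uracil-tolerant polymerases. Substitute a dSpacer abasic site for the uracil in your phosphorylated, HPLC-purified first adaptor. It still curbs dimers, although more escape when input is very low. This effect is not widely tested, but recovering the 3′ rise would point to your preparation.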